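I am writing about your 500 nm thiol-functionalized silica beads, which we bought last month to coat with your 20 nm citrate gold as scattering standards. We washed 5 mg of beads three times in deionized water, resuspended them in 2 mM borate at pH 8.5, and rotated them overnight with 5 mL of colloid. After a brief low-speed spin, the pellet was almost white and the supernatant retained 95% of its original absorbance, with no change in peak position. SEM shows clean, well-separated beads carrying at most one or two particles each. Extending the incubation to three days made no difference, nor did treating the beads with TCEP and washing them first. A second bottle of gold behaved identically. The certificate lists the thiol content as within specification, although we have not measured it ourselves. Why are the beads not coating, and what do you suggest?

The likeliest cause is charge repulsion. Both surfaces are strongly negative at pH 8.5, and 2 mM buffer screens too little for gold to reach the thiols.

1. Run small overnight trials in 2 mM citrate, pH 5, with 0, 10, 20 and 30 mM NaCl, alongside gold-only controls. Choose the condition giving a red pellet while its control stays red.
2. If none binds, test the beads with Ellman's reagent, and send us the result and lot number if thiols are low.
3. As a fallback, amine-functionalized beads readily attract citrate gold.

If your colloid is OD 1, 5 mL supplies only about 90 particles per bead, or roughly 4% coverage. For denser coatings, use five to ten times more gold per bead.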